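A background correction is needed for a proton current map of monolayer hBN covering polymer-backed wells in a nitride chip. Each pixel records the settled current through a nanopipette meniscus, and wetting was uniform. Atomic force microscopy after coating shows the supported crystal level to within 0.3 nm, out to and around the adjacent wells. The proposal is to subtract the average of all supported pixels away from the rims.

Write the reading at position x as

I(x) = b + T(x) + e(x),

where b is the instrument offset, T is proton transport and e is noise with zero mean. Averaging N supported pixels gives an expected value of b + mean(T). The average therefore estimates b only if T vanishes there.

Transport requires both passage through the crystal and an onward path to the polymer. On intact support, a wrinkle running to a well can supply that path, probably because its cavity holds water. If a fraction f of the pixels lies on such wrinkles and carries mean current W, the expected average becomes b + fW. Those pixels would then have to be traced and left out of the blank.

Such wrinkles stand a few nanometres high. This crystal is level to 0.3 nm, was imaged after the coating that could have wrinkled it, and was surveyed as far as the adjacent wells. Hence f = 0, and the proposal is sound.

Calculate B = ΣI/N over the chosen pixels and report I(x) − B. For independent noise with standard deviation s, the standard error of B is s/√N.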